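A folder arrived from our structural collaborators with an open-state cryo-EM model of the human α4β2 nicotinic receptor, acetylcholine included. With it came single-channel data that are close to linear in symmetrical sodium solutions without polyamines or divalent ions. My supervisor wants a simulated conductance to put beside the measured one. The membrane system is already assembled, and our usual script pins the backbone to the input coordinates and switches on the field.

The important decision is which coordinates I pin. Using the deposited ones protects the pore from collapse, but also fixes an extracellular domain that may be overly compact. If sodium mostly enters sideways between subunits, tight gaps there could leave inward current several times too small while outward current looks convincing.

I therefore want the protein to settle before I restrain it. That can take half a microsecond or longer, so our normal equilibration won't do.

First I'll keep the backbone at 5 kcal/mol/Å² for 5 ns, ease off across 20 ns and allow 25 ns of free motion. Next come four replicates of 1 µs with neither voltage nor backbone restraints. Distance restraints of about 0.25 kcal/mol/Å² will stop acetylcholine leaving.

I'll plot RMSD by domain, pore hydration, and the radii of the pore, top opening and lateral gaps. From the plateaus I'll choose at least two wet-pore snapshots with representative gaps, writing down my choices before any currents exist. Collapsed frames are out. If every replicate collapses, I could restrain just the pore during relaxation, though that is untested.

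Now the script can pin each snapshot to itself at 5 kcal/mol/Å², with the deposited model running as a control. I'll use 0, ±100 and ±250 mV, setting E = V/Lz for box height Lz. Every voltage needs at least three 150 ns runs, and longer ones if events are sparse. Current is net charge divided by elapsed time. I'll judge the inward slope, outward slope and ratio individually.

Should it still rectify, I'll tally lateral versus apical passages and watch for ions turning back from the vestibule. A transmembrane-only run would show whether the other domains are responsible, though it will conduct too well. Our collaborators could then mutate charged residues along the route.

I won't promise a match. The remedy has barely been tested across channels, and outward conductance may overshoot.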